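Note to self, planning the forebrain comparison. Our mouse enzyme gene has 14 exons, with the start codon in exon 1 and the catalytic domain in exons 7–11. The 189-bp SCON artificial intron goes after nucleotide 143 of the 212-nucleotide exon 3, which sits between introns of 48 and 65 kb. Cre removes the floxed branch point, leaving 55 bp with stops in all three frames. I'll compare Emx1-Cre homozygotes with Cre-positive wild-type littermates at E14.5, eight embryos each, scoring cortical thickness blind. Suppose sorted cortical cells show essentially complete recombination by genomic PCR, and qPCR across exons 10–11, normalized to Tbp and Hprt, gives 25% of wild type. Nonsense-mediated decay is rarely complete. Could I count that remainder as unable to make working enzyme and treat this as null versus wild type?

We can count the remainder as inactive only if those transcripts carry the stops or are otherwise disabled. Genomic PCR shows that Cre worked, and qPCR across exons 10 and 11 counts RNA however exon 3 was spliced, so let's work through what could be there.

Unrecombined cells are unlikely to supply 25%, given essentially complete recombination in the sorted population. Transcripts retaining the 55 bp would terminate well before the catalytic domain. Skipping exon 3 removes 212 nucleotides and shifts the frame, so that should also be inactive. Restarting translation downstream is conceivable, but nothing here particularly favours it.

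What else does the remnant carry besides stops? Cre removes the branch point but leaves the artificial intron's splice donor. That donor has lost its usual partner, yet it could still join to exon 4, though labs have had mixed results on this. With flanking introns of 48 and 65 kb, splicing relies on recognition across the exon, and the first 143 nucleotides already form a working exon with that same donor before recombination. Using it would discard the stops together with the last 69 nucleotides of exon 3, since 212 minus 143 is 69.

That is exactly 23 codons. Unless the new junction happens to create a stop, this message would escape decay, register in our qPCR and encode a protein with the whole catalytic domain. We don't know whether the splice occurs or whether the shortened enzyme works, but it is a specific risk, and a quarter of normal enzyme could conceal a thickness phenotype.

I am confident that these data do not establish a null. Before using that label, we should run RT-PCR from exon 2 to exon 4 on the sorted cells and sequence the products, looking for one 69 nucleotides shorter than wild type. If it is appreciable, we treat the allele as a possible hypomorph until an activity assay shows otherwise.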